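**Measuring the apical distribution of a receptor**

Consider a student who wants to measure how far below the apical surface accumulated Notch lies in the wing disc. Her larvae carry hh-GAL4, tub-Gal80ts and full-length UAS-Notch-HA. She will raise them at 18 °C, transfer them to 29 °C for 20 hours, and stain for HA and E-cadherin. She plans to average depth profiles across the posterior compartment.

The length of induction determines what can be measured. After only two hours at 29 °C, tagged Notch appears in scattered cells and still lies in the endoplasmic reticulum around the nucleus. That stage suits timing the transport of new protein, but an apical survey would miss it.

This student induces for 20 hours, which gives broad posterior expression and the familiar subapical honeycomb. That accumulated pool is exactly what she wants to measure. She should collect apical stacks, align the HA profiles to E-cadherin, and average across the compartment as planned.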